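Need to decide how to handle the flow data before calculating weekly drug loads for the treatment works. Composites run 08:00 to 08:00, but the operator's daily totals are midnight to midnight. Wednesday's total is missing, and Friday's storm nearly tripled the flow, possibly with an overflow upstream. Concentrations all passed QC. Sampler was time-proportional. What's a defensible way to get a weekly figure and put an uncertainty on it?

I'll ask the operator for 15-minute or hourly flows and the overflow log first, since these could fix the alignment and recover Wednesday. Failing that, I'll work from the daily totals.

1. For each composite, I'll use two thirds of the starting day's flow plus one third of the next day's, which requires eight daily totals. A typical diurnal profile would improve those weights because night flow is low. Friday's excess should be allocated by rainfall timing, as anything arriving before 08:00 belongs to Thursday's composite.

2. If Wednesday was dry, I'll substitute the median of dry weekdays from the surrounding few weeks, using their scatter as its uncertainty. Both the Tuesday and Wednesday composites get flagged as estimated.

3. I'll multiply each concentration by its matched volume and sum the seven loads (ng/L times megalitres gives mg).

4. The storm stays in, flagged. Time-proportional sampling underweights the dilute, high-flow hours, so it probably overstates the load reaching the works, whereas an overflow means some catchment load never arrived. I can't assume these cancel.

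5. For uncertainty, I'll run 10,000 Monte Carlo draws and take the 2.5th and 97.5th percentiles. Reasonable starting assumptions, as relative standard deviations, are 5 to 10% for the meter, 10 to 20% for dry-day sampling and 30 to 50% for storm sampling, with analytical uncertainty from QC. Meter and calibration bias get drawn once per simulated week, because they don't average out. Flows get perturbed before realignment, so adjacent composites share their errors.

I'll report the result as load arriving at the works, alongside seven times the mean of the storm-free days as a sensitivity check. If a spill is confirmed and I need consumption estimates, that second figure is preferable for steadily used drugs. For cocaine or MDMA, dropping Friday distorts the weekend pattern, so I'd substitute other dry Fridays if available, or interpolate between neighbouring days.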